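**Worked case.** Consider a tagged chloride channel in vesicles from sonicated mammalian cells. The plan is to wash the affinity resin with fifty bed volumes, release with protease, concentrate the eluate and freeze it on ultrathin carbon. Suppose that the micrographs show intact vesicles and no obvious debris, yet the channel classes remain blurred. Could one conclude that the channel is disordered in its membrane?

The inference treats an absence of visible contaminants as proof of purity. However, objects below the threshold of recognition still scatter electrons, and together they probably degrade an image. Proteins, protease and fragments in this eluate could make a rigid channel align badly, so that a fault of preparation is mistaken for molecular motion.

The conclusion must wait, because even extensively washed vesicles may need size exclusion to image well. The evidence, from one channel, is qualitative. Run 0.5 ml of cleared concentrate through a Superose 6 Increase 10/300, collect the unresolved vesicles in the void at about 8.5–9 ml, and concentrate to 30 µl. Freeze this immediately, alongside pre-column eluate at equal vesicle concentration. If background was responsible, the void sample should give stronger contrast and sharper classes in ice of similar thickness.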